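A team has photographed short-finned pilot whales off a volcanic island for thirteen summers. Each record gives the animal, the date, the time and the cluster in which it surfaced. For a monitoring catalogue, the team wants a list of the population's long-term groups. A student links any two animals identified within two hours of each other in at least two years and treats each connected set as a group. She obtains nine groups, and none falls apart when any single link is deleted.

**1. Why might nine still be the wrong number?**

Her rule adds links but never removes them. Two groups that gradually join, or two maternal families that meet occasionally, can collect many cross-links in thirteen summers. Deleting one leaves the others holding the set together.

**2. What should she calculate before finishing the catalogue?**

She needs a network for each group in each well-observed summer. Each pair scores 2x/(a+b), where x counts days in the same cluster and a and b count each animal's days identified. She should divide these networks by eigenvector-based modularity, reading values above about 0.3 as suggesting subdivision, and then count the subsets' days together and apart annually.

**3. How should the results change her list?**

Subsets that move from separation to lasting, near-constant company remain two entries, with their merger dated. Subsets whose association only fluctuates remain one entry with labelled modules. This advice rests on little evidence, from sperm whales, and has no validated cutoff, so she should compare pooled and split catalogues. Poorly sampled summers cannot demonstrate cohesion.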